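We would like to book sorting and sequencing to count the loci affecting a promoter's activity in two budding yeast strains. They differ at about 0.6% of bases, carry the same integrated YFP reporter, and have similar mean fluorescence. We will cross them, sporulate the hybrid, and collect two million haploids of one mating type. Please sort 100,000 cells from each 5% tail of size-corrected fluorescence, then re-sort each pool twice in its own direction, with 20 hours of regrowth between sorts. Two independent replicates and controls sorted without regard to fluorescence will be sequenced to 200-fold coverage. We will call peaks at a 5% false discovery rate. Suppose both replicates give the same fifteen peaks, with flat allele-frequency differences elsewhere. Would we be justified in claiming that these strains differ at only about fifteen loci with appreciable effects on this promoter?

Fifteen peaks reproduced in independent replicates are unlikely to be noise. Regrowth selects for fitness alleles, but these should shift both tails and the unselected controls similarly. Size correction removes another obvious source of false signals. Some peaks could affect YFP maturation or stability instead of transcription, which would shorten the list of promoter loci somewhat. The harder part of the claim is the word "only", which requires that little has been missed.

Sensitivity to an isolated locus looks good. Pools of 100,000 cells make drift small, and 200-fold coverage gives a standard error near 0.05 for an allele-frequency difference at one marker, improved by averaging neighbours. Three rounds of selection in opposite directions should lift even modest effects above that noise. An appreciable locus standing alone would probably be found.

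There is, however, no assurance that loci stand alone. A divergence of 0.6% across 12 million bases means about 70,000 differences, while one meiosis gives each inherited chromosome only a few crossovers. Variants tens of kilobases apart usually travel together, so selection acts on the summed effect of blocks containing hundreds of differences. Several causal variants acting in the same direction can produce one peak. Closely linked variants acting in opposite directions can produce none, even if each has a substantial effect. The similar parental means offer no reassurance, since they show that increasing and decreasing effects roughly balance overall.

Repeated sorting cannot undo this, because mitotic regrowth adds essentially no recombination. Replicates share the same linkage and would reproduce the same merged peaks and flat stretches. Strains differing at fifteen causal sites and strains differing at several times that number could therefore give much the same picture. These data cannot say how large the undercount is, or establish that it is small.

The sorting and sequencing are worth booking as a mapping experiment, but the proposed upper limit is not justified. The supportable report is that about fifteen regions have detectable net effects on reporter fluorescence, each containing one or more causal variants.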